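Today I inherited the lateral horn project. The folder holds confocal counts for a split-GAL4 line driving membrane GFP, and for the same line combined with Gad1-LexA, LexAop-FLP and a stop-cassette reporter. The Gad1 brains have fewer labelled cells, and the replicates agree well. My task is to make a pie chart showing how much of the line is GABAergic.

A pie chart claims that the slice lies inside the whole, and these two genotypes cannot tell me that. The flip-out may label neurons that the parent reporter never showed, enlarging my GABAergic slice at the expense of the rest. Supposed subsets can add up to almost twice their parent. How often that happens is unknown, so I must check this line.

The chart should come from GABA staining of the parent brains. In each, I will divide the number of GFP cells containing GABA by the total number of GFP cells.

Separately, I will count the Gad1, ChAT and VGlut intersections alongside the parent under matched conditions. A sum exceeding the parent beyond counting error would indicate overlap or outside cells, though a matching sum would not prove nesting. GABA staining of the intersections will test purity and overlap. I will also compare anatomy and brightness, and check controls missing FLP or one hemidriver.

For now, I will plot the two counts side by side with genotype, spread and sample size, without a ratio or difference.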